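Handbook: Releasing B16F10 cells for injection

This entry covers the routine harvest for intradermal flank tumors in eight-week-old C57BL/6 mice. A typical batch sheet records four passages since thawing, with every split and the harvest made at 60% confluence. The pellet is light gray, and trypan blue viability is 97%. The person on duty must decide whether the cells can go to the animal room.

Viability shows that cells are alive, but not that they will form tumors well. B16F10 grown to 80% confluence or beyond can blacken and take poorly despite excluding dye. This batch stayed at 60%, and its pale pellet agrees, so release it as usual.

1. Accept the viability reading, because it clears the required 95%.
2. Prepare 2 × 10^5 viable cells per mouse, so that doses match.
3. Hold the tube on ice and inject within an hour, because cells deteriorate in suspension.
4. Tug the skin, because a correctly placed bleb moves with it.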